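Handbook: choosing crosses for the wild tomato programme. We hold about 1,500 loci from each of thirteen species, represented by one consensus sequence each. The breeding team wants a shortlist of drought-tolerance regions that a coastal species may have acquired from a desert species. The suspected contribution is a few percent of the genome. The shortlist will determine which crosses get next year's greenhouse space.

Establish the transfer before ranking regions, because a list of borrowed regions presumes that borrowing occurred. A quick three-species bpp test is insufficient. With single sequences, its verdict on weak introgression can depend on which species and other events are included.

1. **Start with all thirteen species on a fixed tree.** These runs can take days, so time a pilot. Randomly halve the loci to reduce the cost per run and obtain replicates.
2. **Find major gene flow elsewhere.** Include ancestors and sisters, since triplet summaries miss exchange between sisters. Fit both directions with `thetamodel = linked-msci`, which keeps population size constant across events. If an event's time sticks at a divergence, try the adjoining branch, then both placements.
3. **Run smaller sets meanwhile.** Use several triplets and sets of about five containing lineages from step 2. These reveal dependence on species choice, which agreement among triplets alone cannot exclude.
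4. **Fit the intermediate and full sets with and without the major events.** The same species can give different verdicts under different models.
5. **Score each direction.** With a uniform prior on the introgression probability φ, calculate B ≈ ε/Posterior(φ<ε) at ε=0.01, then 0.001 to check the cutoff. B>100 means support, and B≤0.01 means rejection.
6. **Tabulate φ, its interval and B for every set, model and half.** Release a shortlist based on introgression only if support persists, including with all species. This is the deciding step.
7. **Record disagreement as unresolved.** Tell the breeders to choose crosses on other evidence. Inspect the donor's and recipient's population size (θ) intervals, and seek phased sequences and more individuals, especially coastal plants. Chimeric consensus sequences and poorly estimated sizes are suspected causes, although better sampling remains an untested remedy.

The evidence for this sensitivity comes from one event of unknown status, so do not assume that the largest analysis wins.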